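Under the microscope, the wheat line 1AL6 lacks nearly half of one chromosome arm. Yet I read that some markers from the missing stretch still amplify, possibly because that DNA survives on another chromosome. Anyone mapping with this line alone puts them in the wrong place, whereas independent deletion lines reveal the inconsistency.

So a clear, repeatable positive can owe its existence to the particular stock used. I should reread my own protocol with that in mind.

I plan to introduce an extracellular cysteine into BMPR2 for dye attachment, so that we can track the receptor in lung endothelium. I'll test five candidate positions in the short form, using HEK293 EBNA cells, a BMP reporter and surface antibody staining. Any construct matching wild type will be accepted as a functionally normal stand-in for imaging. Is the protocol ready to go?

My acceptance test also relies on a positive from one standard stock. The production line is my 1AL6, and normal signalling is my amplified marker, although no mechanism connects them. These cells can make a defective BMPR2 variant appear normal in both of my readouts, perhaps by folding it more successfully. The evidence is narrow and doesn't establish this for added cysteines, but those can disturb folding, so I might end up filming a crippled receptor.

A pass in HEK293 EBNA must therefore be provisional. Before imaging, I'll repeat both measurements in endothelial cells and a liver-derived line, with identical constructs and timing, DNA below saturation, and wild type and empty vector in each. I'll accept only a construct that behaves like wild type in both.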